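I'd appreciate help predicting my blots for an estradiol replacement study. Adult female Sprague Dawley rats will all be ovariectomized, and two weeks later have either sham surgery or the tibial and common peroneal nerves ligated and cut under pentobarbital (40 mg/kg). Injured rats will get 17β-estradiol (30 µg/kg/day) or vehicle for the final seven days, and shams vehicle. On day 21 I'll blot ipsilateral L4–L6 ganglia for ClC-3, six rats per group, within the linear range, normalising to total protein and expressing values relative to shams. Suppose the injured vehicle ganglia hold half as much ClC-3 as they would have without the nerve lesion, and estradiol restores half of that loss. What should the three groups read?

Your blot reports ClC-3 per unit of total ganglion protein, divided by the same quantity in shams, so the question is whether the shams represent what the injured ganglia would have held without the lesion. Ovariectomy could shift ClC-3 through hormone loss or surgical stress. However, every rat has it on the same schedule, and the shams also receive surgery and vehicle. If it lowered ClC-3 to, say, 80% of the intact level, your injured vehicle group would sit at 40%, and the ratio would still be one half. Even a large shift only changes what the reference represents, which here is an ovariectomized rat without nerve injury.

Other material in the lysate could also mask the change. L4–L6 ganglia contain spared neurons and glia alongside the axotomised cells, but your assumed halving applies to the whole ganglia, so that dilution is already included. Injury can add protein through glial activation and macrophage entry, but even a 10% rise in total protein would only move 0.50 to about 0.45, leaving the pattern intact.

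Finally, the antibody could detect something else at the same molecular weight, which would pull both injured groups towards 1. It would need to supply a fifth of the sham signal to turn 0.50 into 0.60, and nothing here suggests that, given a specific antibody and ordinary background subtraction. Working in the linear range means that half the protein should give half the signal.

You should expect about 1.00 for sham plus vehicle, 0.50 for injury plus vehicle and 0.75 for injury plus estradiol. The lesion removes 0.50, and estradiol returns half of that, or 0.25. The treated group will therefore read 50% above injured vehicle and 25% below sham. If estradiol did nothing, both injured groups would read about 0.50.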